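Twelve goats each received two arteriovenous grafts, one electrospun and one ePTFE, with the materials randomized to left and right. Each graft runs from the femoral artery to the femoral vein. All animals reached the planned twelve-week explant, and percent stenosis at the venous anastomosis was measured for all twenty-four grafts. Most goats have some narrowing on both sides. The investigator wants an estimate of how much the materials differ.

The right estimate follows from how each measurement arises and whether anything prevents it from being observed.

1. Ask what the grafted veins drain. With carotid-to-jugular grafts on both sides, either material can narrow the head's outflow within about four weeks. Brain edema can then remove the worst affected goats, which both harms animals and biases the surviving pairs. One graft per goat is preferable there. These shunts are femoral, so the jugulars are untouched and that mechanism does not apply. The ordinary paired analysis is appropriate.

2. Write each stenosis measurement as y = m + g + e. Here m is the mean for that material, g is the goat's own tendency to form neointima, and e is variation peculiar to that limb. Randomization keeps any left-right difference from systematically favoring one material.

3. Subtract within each goat, taking d = y(electrospun) − y(ePTFE). The shared term g cancels, leaving the material difference plus limb noise. This cancellation is why pairing saves animals.

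4. Average the twelve differences to obtain D, and calculate their sample standard deviation s. The goats are independent, so the standard error is s/√12.

5. Plot the differences. If they are roughly normal, the 95% confidence interval is D ± 2.20 × s/√12, using the t distribution with eleven degrees of freedom. A negative D favors the electrospun graft.

6. Reconcile measurements with implants. All twenty-four grafts are represented, so no selective loss has flattered the result.

Report D and its interval, treating the narrowing in both limbs as the local graft outcome you set out to measure. The jugular hazard itself rests on limited evidence that is inconsistent across laboratories. If later work moves to the neck, check it by imaging both jugulars weekly beyond the first month.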